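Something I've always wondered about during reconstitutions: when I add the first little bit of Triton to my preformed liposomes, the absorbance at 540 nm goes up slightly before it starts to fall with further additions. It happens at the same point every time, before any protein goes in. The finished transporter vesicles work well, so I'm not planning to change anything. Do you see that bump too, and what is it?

That bump is a normal, well-documented part of titrating liposomes with Triton X-100. The vesicles get bigger before they start to dissolve.

At 540 nm you are measuring light scattering, which depends strongly on particle size and mass. The first Triton additions partition into the bilayer without breaking it up, adding material and expanding its area, so each vesicle scatters a little more. Detergent can also promote fusion or growth through lipid exchange. That contribution tends to be greater with small, sonicated vesicles, while a slight rise with extruded ones may be mostly swelling. Turbidity alone can't separate the two.

Around the top of the bump, the bilayer holds as much detergent as it can, the point usually called Rsat. Further Triton pulls lipid into mixed micelles, which scatter very little, so the reading falls as vesicles are consumed. It levels off near baseline at Rsol, when solubilisation is complete. The turning point is reproducible because it is set by the ratio of detergent to lipid in the membrane, together with the roughly fixed concentration of free Triton in equilibrium with it.

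Many transporter protocols deliberately add protein at or somewhat past that maximum, where the destabilised bilayer accepts it readily, so you're right to leave things alone. It is worth noting the Triton volume at the peak for each new lipid batch, though. It's a free quality check, since a shift suggests that the lipid concentration, composition, temperature or detergent stock has changed, and you find out before committing any protein.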